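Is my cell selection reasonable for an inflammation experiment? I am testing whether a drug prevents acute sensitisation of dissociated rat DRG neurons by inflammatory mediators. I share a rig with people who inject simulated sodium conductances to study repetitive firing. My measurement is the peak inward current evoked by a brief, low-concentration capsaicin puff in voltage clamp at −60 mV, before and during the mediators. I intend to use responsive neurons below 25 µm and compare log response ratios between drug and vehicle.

Yes, keep the small neurons and the log ratios.

Small cells are a poor choice when the readout is the minimum added sodium conductance that permits repetitive spiking. They start near that tipping point, so mediators can lower the threshold only a little, and medium–large cells give a bigger signal. That threshold can also reach zero, which is why it is analysed as an absolute difference.

You are measuring a capsaicin current in voltage clamp. Distance from repetitive firing sets no limit on it, and a submaximal response has room to grow. Capsaicin acts on TRPV1, which is common in small neurons, so moving to large ones would mostly cost you responders. Proceed in the usual way.

1. Define your diameter limit and minimum baseline response in advance. Apply both before giving drug or vehicle, and randomise the assignment.
2. Confirm that your capsaicin concentration is well below saturation. Keep puff duration, pipette position, temperature and holding potential constant.
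3. Deliver puffs at regular intervals until the responses are stable. Capsaicin responses desensitise, largely through calcium entry, so consider a low-calcium bath and include time controls without mediators.
4. Apply drug or vehicle, record the baseline, and then add mediators for a fixed period while continuing the puffs. Check whether the drug itself changes the current.
5. Monitor series resistance and leak, using the same exclusion criteria for both groups.
6. Subtract the holding current and calculate ln(peak during/peak before) from the current magnitudes. Your cells have measurable, nonzero responses, so this is a suitable way to express potentiation across very different starting amplitudes.
7. Compare the groups, allowing for cells from the same animal, and back-transform to report fold potentiation with confidence intervals.

Use a vehicle pilot to verify potentiation and estimate the spread of the log ratios, then set your sample size from those values.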